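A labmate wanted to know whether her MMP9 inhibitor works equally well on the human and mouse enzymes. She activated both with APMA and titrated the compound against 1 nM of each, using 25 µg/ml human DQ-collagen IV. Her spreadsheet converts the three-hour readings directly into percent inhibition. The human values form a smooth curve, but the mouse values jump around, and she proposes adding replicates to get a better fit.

Before adding replicates, she should plot the raw uninhibited mouse wells beside the no-enzyme blank. They will probably overlap. Human MMP9 digests human DQ-collagen IV well at 1 nM, but active mouse MMP9 reportedly produces no detectable cleavage.

Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Without cleavage, her spreadsheet is dividing by noise, and replication cannot repair that.

She should move both titrations to 25 µg/ml DQ-gelatin, read for 30 minutes, beginning with 0.25 nM human and 1 nM mouse enzyme. Before adding compound, she needs uninhibited signals well above the blank and initial rates that scale with enzyme concentration.

The evidence for the mouse result is thin, so her own controls should settle it. If her mouse preparation cuts gelatin yet stays flat on collagen that the human enzyme digests, the problem lies in that pairing. If gelatin also stays flat, she should check activation and enzyme quality. For now, she has no measure of potency against mouse MMP9.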